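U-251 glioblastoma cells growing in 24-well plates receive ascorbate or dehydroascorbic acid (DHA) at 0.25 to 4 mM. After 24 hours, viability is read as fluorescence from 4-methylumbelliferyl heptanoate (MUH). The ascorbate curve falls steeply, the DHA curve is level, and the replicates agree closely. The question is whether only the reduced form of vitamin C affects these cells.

Esterases release the fluorophore, so blank-corrected fluorescence is proportional to N × a, where N is cell number and a is activity per cell. Dividing by the untreated signal gives:

F/F₀ = (N/N₀) × (a/a₀).

Half as many cells, each twice as active, would therefore look untouched in every replicate. That explanation is untested, but MUH can stay level under DHA while cell protein falls by up to about half. Evidence is limited to a few glioblastoma lines, so the level curve needs an independent estimate of N.

Repeat the experiment with separate 24- and 48-hour plates. After reading MUH, wash twice with cold PBS and fix those wells in 10% trichloroacetic acid for 30 minutes at 4 °C. Rinse with water, dry, and stain protein with 0.4% sulforhodamine B (SRB) in 1% acetic acid for 20 minutes. Rinse with 1% acetic acid, dry, dissolve in 10 mM Tris base, and read A520 − A620. Count parallel wells too.

Report both assays as 100 × (treated − blank)/(untreated − blank). If SRB and counts decline, DHA is active despite its unchanged fluorescence.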